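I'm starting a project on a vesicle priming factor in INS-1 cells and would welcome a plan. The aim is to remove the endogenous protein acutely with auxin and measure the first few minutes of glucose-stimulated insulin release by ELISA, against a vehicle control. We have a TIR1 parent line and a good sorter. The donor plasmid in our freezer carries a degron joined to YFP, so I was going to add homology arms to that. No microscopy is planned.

Make a donor that adds only a linker, a minimal degron and an HA epitope. Since you won't image the protein, YFP offers only convenience, and it may reduce activity. A rapid secretion burst could need most of that activity. Your vehicle cells would then already secrete poorly, and complete depletion might appear to do nothing, even if slower phenotypes responded.

The rest follows from that design. Use your sorter to collect cells transiently expressing fluorescent Cas9, then clone and genotype them. Choose the auxin exposure from an anti-HA immunoblot time course.

Next, measure early release in parent and tagged cells, each with and without auxin, over at least three biological replicates. Calculate the tagging cost as 1 − (tagged vehicle/untreated parent) and the depletion effect as 1 − (tagged auxin/tagged vehicle). Look for a cost near zero and no auxin response in the parent.

The case for smaller tags rests on limited evidence, and HA constructs can also impair function. If baseline release is low and auxin adds nothing, relocate the tag or perturb the protein independently.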